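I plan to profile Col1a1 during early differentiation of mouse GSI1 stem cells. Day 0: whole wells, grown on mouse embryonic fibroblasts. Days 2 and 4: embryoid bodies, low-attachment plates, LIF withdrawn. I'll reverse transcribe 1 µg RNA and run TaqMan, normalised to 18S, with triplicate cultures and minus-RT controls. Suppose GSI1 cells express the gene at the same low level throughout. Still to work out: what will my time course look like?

TaqMan measures the transcript in all the RNA put into the reaction, whichever cells supplied it. Normalising to 18S corrects for the amount of RNA, but not for changes in the mixture of cells. A whole well at day 0 contains both GSI1 cells and feeders. Both are mouse, so the assay cannot distinguish their Col1a1, and feeders remain transcriptionally active even when growth-arrested.

Would the feeders contribute enough to matter? For a gene that fibroblasts barely express, they would only dilute the signal slightly. But Col1a1 encodes a type I collagen chain and is among their most abundant transcripts. As a rough illustration, if feeders supply 10% of the RNA and express it at 100 to 1,000 times the GSI1 level, day 0 will read about 10 to 100 times too high.

That contribution shrinks in suspension. The feeders do not divide and survive poorly without attachment, while the stem cells multiply. Some feeders may be carried into the aggregates, so day 2 could retain part of their signal, with less left by day 4.

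The time course will therefore start high, fall steeply by day 2, and fall further or level off by day 4 as it approaches the true low GSI1 level. It will look like downregulation during differentiation even though expression in GSI1 cells never changed. Triplicates will reproduce the drop, and minus-RT controls will be clean, because the extra signal is real RNA.

To get a valid baseline, I should sort out the feeders or passage the cells feeder-free on gelatin with LIF, then use that same population for day 0 and for making embryoid bodies. Pre-plating alone may leave enough fibroblasts to matter for this gene. A feeder-only sample will show how strong their signal is. With feeders properly removed, the profile should be low and flat.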